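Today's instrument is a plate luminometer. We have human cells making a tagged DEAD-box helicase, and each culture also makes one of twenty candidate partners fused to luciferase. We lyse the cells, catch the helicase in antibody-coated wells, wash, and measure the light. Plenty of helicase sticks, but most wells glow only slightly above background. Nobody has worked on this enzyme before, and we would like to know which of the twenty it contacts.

Now, some of you will want to freeze the enzyme by changing its motif II glutamate to glutamine, because that works for Vasa. But your mutant could stop hydrolyzing ATP, grip RNA beautifully, and still hold proteins worse than the original. You would read a dark well as no interaction.

So keep the wild type, and try stopping it as you break the cells. Light comes only from partners that survive washing, and ATP turnover can release them. Turnover needs magnesium. Swap the magnesium for 1 mM EDTA, leave out ATP, and keep it that way through a cold hour of binding and three washes. Restore magnesium for the readout if your luciferase needs it.

Will that suit this helicase? We have too few examples to promise it. Give each candidate two more conditions: 5 mM magnesium acetate, and magnesium with ATP or AMP-PNP. Divide light by captured bait and compare with your negative controls. Candidates may favor different wells, because some need nucleotide to bind and others are pushed off by it.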